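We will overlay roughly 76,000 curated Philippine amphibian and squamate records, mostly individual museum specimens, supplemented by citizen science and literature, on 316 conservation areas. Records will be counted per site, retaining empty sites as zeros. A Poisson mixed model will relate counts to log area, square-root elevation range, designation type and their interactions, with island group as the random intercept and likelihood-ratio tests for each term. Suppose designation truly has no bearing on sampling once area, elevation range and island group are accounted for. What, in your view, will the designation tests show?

A Poisson model assumes that records arrive independently, with variance equal to the mean. Museum specimens arrive in batches: one expedition may contribute thousands while a similar site has none. At an expected count of 200, the model allows a standard deviation of about 14, whereas the real scatter could be hundreds. An island-group intercept cannot absorb this variation among sites within groups.

The designation tests will therefore very probably appear significant, often with tiny p-values, despite there being no true effect. Whichever designation happens to contain a few heavily collected sites will look favoured. Use a negative binomial mixed model instead, and check dispersion and zeros with simulated residuals before interpreting any test.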